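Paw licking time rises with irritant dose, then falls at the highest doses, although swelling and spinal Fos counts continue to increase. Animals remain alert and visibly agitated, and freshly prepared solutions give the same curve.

Most likely, licking is being displaced by other pain behaviours at the highest doses. As intensity rises, animals can shift towards flinching, guarding, jumping or escape, all of which take time away from licking. Rising swelling and Fos suggest that nociceptive input is still increasing, while the agitation argues against sedation and the fresh solutions rule out degradation.

The quickest check is to rescore existing video blind, in 1 to 5 min bins. Record licking and biting, paw elevation, escape and freezing as durations, and count flinches and jumps. If other responses increase as licking falls, the downturn reflects the measure. Look at the time course too, since a high dose may move the peak outside your scoring window, in which case you should record from the moment of injection and for longer.

If all responses directed at the paw fall, consider desensitisation or damage of the local nerve endings, particularly with capsaicin, mustard oil or concentrated formalin. An intense initial barrage could still induce Fos, and swelling can continue without ongoing firing. The signature would be an early burst of behaviour followed by reduced sensitivity at the injection site, and the remedy is a lower concentration. Recruitment of endogenous analgesia is less likely, but would show up as reduced sensitivity at a remote site such as the tail. Restoration of licking by naloxone would support an opioid contribution.

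For future experiments, choose a dose on the rising limb that gives roughly half to three quarters of peak licking, so that changes in either direction are visible. Near the peak, a treatment that worsens pain can reduce licking and look analgesic, while beyond it a real analgesic can increase licking. Confirm that a standard analgesic lowers the score at your chosen dose. Drop the highest doses unless the question requires them, since they add suffering and give ambiguous data. If you do need them, use a predefined composite score and report its components separately.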